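A shared test condition favours whichever candidate happens to work best near it. Pectate lyases, which break down plant cell walls, are compared by injecting them into leaves and watching for softening. Some prefer acid and others alkali, so in one common buffer a powerful enzyme can barely leave a mark. The ranking then partly reflects the buffer.

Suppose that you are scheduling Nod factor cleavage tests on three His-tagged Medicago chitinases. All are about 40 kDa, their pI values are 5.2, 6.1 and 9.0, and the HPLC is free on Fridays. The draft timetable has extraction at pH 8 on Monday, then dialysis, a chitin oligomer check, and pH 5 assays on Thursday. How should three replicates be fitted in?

Every replicate would put three unlike proteins through one routine, and so repeat any handicap. The basic enzyme is the likeliest counterpart of the lyase in the wrong buffer. Such a chitinase can pass the oligomer check and appear inactive on Nod factors, although it cleaves them when handled differently and assayed at pH 7.

This rests on one enzyme. Whereas the lyases need only suitable buffers, here the cause is probably either assay pH or instability during preparation, so the timetable must change too. Keep the pH 5 tests, and schedule the basic enzyme as follows.

1. Book three independent purifications on Thursdays, extracting cold at pH 7.5.
2. Mix each eluate at once with an equal volume of glycerol, and adjust to pH 7.0 with 500 mM sodium acetate, pH 4.0.
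3. Quantify on a gel that day. Drop the dialysis, since the assay dilutes the imidazole.
4. Incubate fresh enzyme at 0.25 µg/mL with 60 µM Nod factor in pH 7.0 phosphate for 12 hours at 37 °C, ready for Friday's HPLC.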